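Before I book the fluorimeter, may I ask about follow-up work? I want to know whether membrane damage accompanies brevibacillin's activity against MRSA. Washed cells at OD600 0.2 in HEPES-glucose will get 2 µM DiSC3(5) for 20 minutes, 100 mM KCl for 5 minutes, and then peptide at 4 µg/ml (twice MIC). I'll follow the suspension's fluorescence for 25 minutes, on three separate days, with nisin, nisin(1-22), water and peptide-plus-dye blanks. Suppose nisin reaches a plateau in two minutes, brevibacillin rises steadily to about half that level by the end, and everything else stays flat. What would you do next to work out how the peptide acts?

If this experiment misled despite clean controls, the weak step would be the interpretation of dye release. DiSC3(5) accumulates and self-quenches in polarised cells, so anything that releases it raises the signal. Flat water and peptide-plus-dye traces argue against drift and direct optical effects, but none of the controls distinguishes depolarised, intact cells from burst ones.

For lysis to explain half the nisin signal, a substantial fraction of the population would have to burst within 25 minutes. That is unlikely for washed, thick-walled staphylococci at twice the MIC in a buffer that does not support growth. A cationic lipopeptide is much more likely to make the membrane leak while the wall stays standing. Any rapid lysis would also probably follow membrane injury, so it would alter the description of the damage without overturning the answer. Reading OD600 in a parallel suspension would check this cheaply.

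The supposed traces therefore support gradual depolarisation by brevibacillin, slower and less extensive than with nisin over this interval. The flat nisin(1-22) trace shows that lipid II binding alone need not produce the signal. Half the fluorescence does not mean half the potential has been lost, because the response is nonlinear and still rising.

The fluorimeter is worth booking. The next experiment should measure SYTOX Green or propidium iodide entry across roughly 0.5 to 4 times the MIC, alongside potassium efflux in low-potassium buffer and viable counts at matching times. Ion loss without stain entry would suggest small defects, whereas stain entry that tracks killing would support larger lesions as the lethal event. Carboxyfluorescein leakage from liposomes with and without lipid II would then show whether the peptide disrupts bilayers directly or benefits from a docking target. Antagonism by added lipid II or lipoteichoic acid, followed by a direct binding measurement, would test those candidate partners.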